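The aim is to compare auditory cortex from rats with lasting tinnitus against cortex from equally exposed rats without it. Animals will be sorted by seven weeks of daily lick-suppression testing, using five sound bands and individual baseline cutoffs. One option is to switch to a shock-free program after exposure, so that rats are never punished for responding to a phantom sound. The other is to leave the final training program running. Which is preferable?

The first option changes the rules between calibrating a behaviour and using it as a measurement. A habit maintained by consequences weakens once they cease, whether or not anything else has happened to the animal.

Without shock, rats with no tinnitus will also lick through silence and pass their cutoffs. Their tissue would enter the tinnitus group, diluting any real cortical difference, and few animals might remain for the negative group. The second option carries some risk of relearning, but in this task tinnitus-like licking can withstand weeks of limited punishment while controls stay suppressed.

Choose the training program, and run shams on it too. Keep each rat at its established current, typically 0.25–0.75 mA for one second. Shock no more than half of silent licks, with ceilings of two per preceding band and ten per session. Assign a rat to the tinnitus group when at least one band consistently exceeds its cutoff through weeks five to seven, and confirm that shams have stayed within theirs before collecting tissue.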